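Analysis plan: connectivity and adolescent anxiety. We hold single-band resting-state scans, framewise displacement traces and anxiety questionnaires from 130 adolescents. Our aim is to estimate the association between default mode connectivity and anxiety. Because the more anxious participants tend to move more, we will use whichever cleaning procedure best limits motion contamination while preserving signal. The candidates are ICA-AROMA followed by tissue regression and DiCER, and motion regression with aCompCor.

The first candidate places DiCER after a randomly initialized decomposition. Each ICA run leaves different residuals, and DiCER amplifies the differences. At this sample size, mean QC-FC, the average correlation between connection strength and mean framewise displacement across participants, can shift by around 0.1 and change sign. One run could therefore decide both our pipeline and our anxiety estimate by chance. Neither fixing the seed nor bootstrapping that run would reveal this.

1. We will freeze participants, minimal preprocessing and parcellation. Each DiCER setting, from one to five iterations, will be evaluated separately and held constant across runs.
2. We will run ICA-AROMA ten times per participant with different recorded seeds, checking that caching or default seeds have not produced identical decompositions. The deterministic aCompCor pipeline will run once.
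3. Each repetition will receive its own tissue signals, DiCER regressors, filtering and connectivity estimates. Matrices will not be averaged across repetitions, because that would evaluate a different pipeline.
4. For each repetition, we will calculate signed mean and median absolute QC-FC, since opposite signs cancel. We will report each summary's mean, minimum and maximum.
5. We will add repetitions until s/√K is small relative to the gap between pipelines, where s is the standard deviation across K repetitions.
6. If aCompCor falls within the range, we will state that the ranking depends on the run. A paired participant bootstrap of the run-averaged difference will assess sampling uncertainty.
7. In every repetition, we will check the rank correlation of QC-FC with inter-regional distance, and use within-network versus between-network contrast to gauge preserved signal. Extra DiCER iterations can narrow QC-FC while worsening distance dependence and stability.
8. We will fit the anxiety model in every repetition and report the coefficient's mean and range.

Evidence on the size of this variability is limited, so our own measured spread will govern interpretation.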